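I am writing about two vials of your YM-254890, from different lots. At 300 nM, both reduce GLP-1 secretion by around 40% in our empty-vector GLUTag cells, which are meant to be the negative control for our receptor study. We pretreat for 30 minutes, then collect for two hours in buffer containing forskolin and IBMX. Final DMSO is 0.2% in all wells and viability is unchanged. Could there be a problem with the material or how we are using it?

A material fault is unlikely, given that two lots agree, and your concentration and pretreatment are reasonable. Most likely the issue is the stimulus, because YM-254890 suppresses forskolin/IBMX-stimulated secretion in GLUTag cells even without an introduced receptor. Whether this reflects the cells' own background Gq/11 activity or an off-target action is unclear.

We suggest the following:

- Replace forskolin and IBMX with 300 nM PMA, which activates protein kinase C downstream of Gq. Confirm that YM-254890 spares this response and that your receptor's effect remains detectable. Otherwise, try 50 mM KCl.
- Test vehicle, agonist, YM-254890 and the combination in both empty-vector and receptor-expressing cells. Express each agonist response relative to its matching control without agonist. Your negative control remains valid if the agonist has no effect in empty-vector cells.
- Try 30 to 300 nM YM-254890 and use the lowest concentration that fully blocks a known Gq calcium or IP1 response. This alone is unlikely to be enough, as suppression of the forskolin/IBMX response persists at 100 nM.
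- If your receptor stimulates secretion, try omitting the background stimulus, which may be masking its response.

To investigate the cause, try FR900359 at 100 to 300 nM with forskolin and IBMX. A similar drop would support a Gq/11 effect, although the compounds are related, so Gq/11 knockdown is the more independent test. If FR900359 blocks Gq signaling without lowering secretion, please send us both lot numbers and your stock preparation details so that we can investigate.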